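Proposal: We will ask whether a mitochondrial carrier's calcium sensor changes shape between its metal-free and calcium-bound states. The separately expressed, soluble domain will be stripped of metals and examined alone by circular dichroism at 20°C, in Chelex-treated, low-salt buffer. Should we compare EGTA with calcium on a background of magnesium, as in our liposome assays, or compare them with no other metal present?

Review: Stray calcium is the obvious worry, but stripping, Chelex and EGTA deal with it.

More interesting is that the second design withholds a whole class of ion, so any general service those ions perform could pass for a specific signal. That happens when the carrier sits in anionic liposomes at low salt. Chelation can stop transport, probably by destabilising the bilayer, and restoring calcium imitates regulation. Such assays need about 1.5 mM free magnesium throughout, and a construct lacking the sensor.

That artefact requires a membrane, however, and this cuvette holds only soluble protein. There are no lipid headgroups to deprive of counter-charges. Magnesium would also spoil the metal-free reference if it bound the domain. Take the second design, match protein concentration and pH, subtract each buffer's spectrum, and compare EGTA directly with calcium.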